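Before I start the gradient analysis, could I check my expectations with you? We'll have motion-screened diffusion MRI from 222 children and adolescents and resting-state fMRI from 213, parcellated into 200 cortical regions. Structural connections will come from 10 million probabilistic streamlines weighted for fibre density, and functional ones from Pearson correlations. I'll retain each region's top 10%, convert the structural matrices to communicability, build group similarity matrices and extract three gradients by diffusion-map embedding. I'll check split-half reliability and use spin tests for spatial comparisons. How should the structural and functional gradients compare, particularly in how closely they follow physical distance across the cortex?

I'll begin with what each matrix rewards. Streamline weights fall steeply with distance, both because most cortical wiring is short and because long tracts are harder to follow. Neighbouring regions therefore have similar structural profiles. Communicability adds indirect routes, but strong local paths still dominate, so the embedding should recover smooth spatial axes. Functional correlations also decline with distance, yet they strongly link remote regions, such as the frontal, parietal and temporal parts of the default network.

Could keeping only the top 10% manufacture that contrast? Each region retains about 20 connections. Structurally, those should carry most of the weight, and functionally they capture its main network partners while discarding weak, noisy correlations. To change the answer, the discarded edges would have to reorganise the dominant axes. I think that is unlikely, although gradients with similar eigenvalues could swap order. Repeating at 5% and 20% would show how much the details move.

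I also wonder about tractography's preference for short paths. Fibre-density weighting does not remove it entirely, so it probably exaggerates the structural dependence on distance. However, real wiring is also predominantly local, so this should affect the size of the contrast more than its direction.

I therefore expect the structural gradients to follow physical distance more closely, resembling anterior–posterior, left–right and superior–inferior axes in some order, with a strong hemispheric split if both hemispheres are embedded together. The functional gradients should be more bilateral and distributed, showing sensory–association and visual–somatomotor axes, whose order may depend on the age mix, and probably a third separating control or attention regions from default regions. Both sets should be highly reliable across group halves, with only modest correspondence between them. I would match axes by topography and compare how well physical distance predicts separation in each three-gradient space, keeping the spin tests for correlations between maps.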